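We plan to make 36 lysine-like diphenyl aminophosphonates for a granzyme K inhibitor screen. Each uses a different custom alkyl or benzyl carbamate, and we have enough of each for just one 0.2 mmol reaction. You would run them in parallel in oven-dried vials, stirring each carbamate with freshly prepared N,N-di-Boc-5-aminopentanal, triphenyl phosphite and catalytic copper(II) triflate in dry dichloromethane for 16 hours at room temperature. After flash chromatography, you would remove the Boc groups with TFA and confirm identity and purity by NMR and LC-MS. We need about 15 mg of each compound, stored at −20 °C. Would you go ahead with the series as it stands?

The first consideration is the yield required. A typical product, as its TFA salt, weighs about 600 g/mol, so 0.2 mmol corresponds to 120 mg, and 15 mg requires about 13% overall. A modest 40% condensation followed by 80% recovery from deprotection would give nearly 40 mg. Ordinary losses are therefore affordable, and only a near failure matters.

Trace moisture is unlikely to cause one, since imine formation itself releases up to 3.6 mg of water, far more than dry solvent contributes. Diphenyl phosphonates generally tolerate silica and brief TFA treatment, and dry salts should keep at −20 °C. Simple alkyl and benzyl carbamates also survive Boc removal, although tertiary alkyl or strongly electron-rich benzyl groups could be cleaved as quickly as Boc itself.

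The aldehyde is a more serious concern because every vial shares it. Double protection prevents the nitrogen from attacking the carbonyl, but one Boc of an N,N-di-Boc amine is unusually labile to Lewis acids, including metal triflates. Losing it after condensation is harmless. Losing it beforehand allows rapid closure to a six-membered hemiaminal, which can form the enecarbamate or react with phosphite to give a piperidine phosphonate lacking the custom carbamate. Because the catalyst can turn over, its small loading does not limit this loss, and 16 hours allows ample time. If condensation is the faster reaction, yields will be adequate. If cleavage is several times faster, they could fall below 13% throughout. The stated facts do not settle those rates, and final NMR and LC-MS would reveal the problem only after all 36 carbamates had been committed.

That shared risk is enough to hold the series for about two days. One 0.2 mmol reaction with commercial benzyl carbamate should first be taken through the entire sequence, with the series following if it gives comfortably more than 15 mg of the correct primary amine. Meanwhile, any acid-labile carbamates should be identified from their structures and reserved for a route that avoids TFA.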